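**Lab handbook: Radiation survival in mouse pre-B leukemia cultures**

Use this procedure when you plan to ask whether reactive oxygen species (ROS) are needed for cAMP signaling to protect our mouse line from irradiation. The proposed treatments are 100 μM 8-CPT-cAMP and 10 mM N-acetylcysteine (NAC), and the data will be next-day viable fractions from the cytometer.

1. First give unirradiated cells vehicle, agonist, NAC or both, at working doses and matched pH. This pair kills human B-cell precursor leukemia cells, mimicking lost protection.
2. Measure propidium iodide uptake at 24 hours. Judge toxicity from the combination, because NAC alone can look harmless.
3. If there is no extra death, keep the pair. Otherwise, put 100 μM ascorbate through the same check, since it avoids the killing in human REH cells.
4. Proceed with a tolerated scavenger once CellROX Green shows that it lowers your treatment's ROS.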